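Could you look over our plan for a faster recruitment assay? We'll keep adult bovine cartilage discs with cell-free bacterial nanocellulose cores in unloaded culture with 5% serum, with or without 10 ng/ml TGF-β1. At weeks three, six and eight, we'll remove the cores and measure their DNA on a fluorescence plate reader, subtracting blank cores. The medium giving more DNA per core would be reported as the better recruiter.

Save the cartilage from every core and pair each DNA reading with a surface erosion score. Expect discs without TGF-β1 to be more eroded and to have more cells on their cores. The plate reader sees only the second change, so it can put deteriorating controls on top. Since the outcome isn't consistent across labs, verify it in your discs.

Fix some cartilage on day zero. At each harvest, fix the emptied discs, cut 4 µm central paraffin sections and stain with hematoxylin and eosin. A blinded reader should assign 0 to smooth articular surfaces, 1 to loss of the outermost layer, 2 to moderate superficial erosion and 3 to complete surface loss.

Plot DNA against score across several animals for each medium and week. Section a few spare discs with cores in place too. A rising plot plus cells trailing from the surface suggests confounding by erosion. A flat plot, or colonized cores beside intact surfaces, directs attention to the cut edge and direct treatment effects.

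Report unadjusted DNA beside erosion, and withhold any DNA-only ranking wherever erosion differs.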